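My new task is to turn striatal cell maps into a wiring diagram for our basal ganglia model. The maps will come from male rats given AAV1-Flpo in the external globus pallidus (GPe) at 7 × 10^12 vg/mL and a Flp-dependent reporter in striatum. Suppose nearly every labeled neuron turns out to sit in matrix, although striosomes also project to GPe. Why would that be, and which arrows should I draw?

That is the pattern this preparation gives, and it resembles where GPe boutons lie. The probable reason is that AAV1 moves forward through GPe synapses, but retrograde uptake favoring matrix hasn't been ruled out. Either way, erasing the striosome-to-GPe arrow would be wrong.

Since results aren't uniform across labs, I'll request our own anterograde bouton and retrograde FluoroGold maps and compare compartment densities. If our cells match the boutons rather than FluoroGold, I'll draw GPe input to putative matrix recipients. If not, I'll base that arrow on another mapping technique.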